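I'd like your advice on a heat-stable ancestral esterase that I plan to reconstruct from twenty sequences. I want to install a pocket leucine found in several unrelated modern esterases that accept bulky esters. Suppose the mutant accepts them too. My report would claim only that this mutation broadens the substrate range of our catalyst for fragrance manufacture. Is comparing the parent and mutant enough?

The usual parent-versus-mutant comparison cannot tell you when a substitution happened. That matters when you credit a recurrent residue with an ancestral shift: in flowering-plant salicylic acid methyltransferases, a mutation that reproduces the shift leaves its branch once more homologs are included. Your report makes no historical claim, however, and the leucine's effect on your protein is directly measurable. Go ahead with the comparison, using replicate preparations and matched assay conditions. If the mutant accepts bulky esters that the parent does not, report that the mutation broadens its substrate range.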